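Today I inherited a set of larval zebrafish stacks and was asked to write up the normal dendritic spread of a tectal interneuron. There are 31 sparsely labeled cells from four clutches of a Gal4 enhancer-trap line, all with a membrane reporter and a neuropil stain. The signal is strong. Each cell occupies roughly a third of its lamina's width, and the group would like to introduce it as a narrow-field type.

All four clutches carry the same driver. If it disturbs growth, I have 31 copies of one error, however bright they look. Such shortening has only qualitative support from flies, so I must test whether it applies here.

I will express each arbor's width as a fraction of its lamina and place its edges against the stain. Erratic edges unrelated to anatomy would worry me, though tidy ones would not clear the line. I will also retrieve the densely labeled larvae and compare recognizable types with their counterparts in other lines at the same age. Shortening across several types would implicate ours.

Above all, I need this interneuron from an unrelated driver with the same reporter and protocol, or from electron microscopy of another genotype. I will identify it by soma position, neurite path and other branches, ignoring width.

If it is narrow there too, I will accept that, and if it is broad, I will use the broad extent. Until then it is a putative form from 31 cells in one line, possibly underestimated, and any model gets both partial and full coverage.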